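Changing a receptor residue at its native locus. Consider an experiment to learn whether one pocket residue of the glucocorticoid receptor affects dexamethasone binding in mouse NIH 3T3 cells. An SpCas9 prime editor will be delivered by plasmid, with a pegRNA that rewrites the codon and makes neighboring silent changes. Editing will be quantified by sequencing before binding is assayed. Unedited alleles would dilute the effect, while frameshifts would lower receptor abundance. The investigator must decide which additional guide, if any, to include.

A second nick, on the unedited strand, can increase prime editing. A PE3 guide makes this nick whether or not the edit is present, at some risk of indels. A PE3b guide matches the edited sequence and is designed to act mostly after the edit is written. Since it must overlap the edit, few positions qualify, and the customary NGG search may find none.

The search should therefore include NAG. Despite weak recognition of this PAM by SpCas9, an NAG PE3b guide raises editing by somewhat under half, relative to no nicking guide, for at least one site in a mouse cell line edited with reagents of this kind. Indels there remain a fraction of a percent. How widely the benefit extends is unsettled, so the choice is made by experiment.

First, write out the final receptor sequence, including silent changes, and identify PE3b candidates at both PAMs. Add nearby NGG PE3 guides to the list.

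Second, set the highest indel frequency the binding assay can accept.

Third, transfect the NIH 3T3 cells in triplicate with the NAG guide, the best NGG guide or a non-targeting guide. Editor, pegRNA and total guide amount must stay constant.

Fourth, sequence these cultures and untreated cells, which supply the background. Select the condition with the most precise editing among those within the indel limit. A win for the non-targeting guide means that no nicking guide is needed.

Fifth, where editing is clean but scarce, screen dead guides, whose 14–15-base spacers are designed for binding only, on either strand about 30–60 bases from the pegRNA. The best add from about a fifth more editing to about double, although each target requires its own screen.

Finally, recount indels if a dead guide is added or editor expression is made sustained, and prepare cells for the binding assay with the most efficient combination that still meets the limit.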